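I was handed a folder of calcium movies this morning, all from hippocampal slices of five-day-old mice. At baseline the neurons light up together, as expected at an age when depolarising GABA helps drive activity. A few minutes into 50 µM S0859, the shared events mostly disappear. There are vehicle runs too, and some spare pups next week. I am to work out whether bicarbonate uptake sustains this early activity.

Ordinarily I would count events, compare drug with vehicle and credit the difference to the cotransporter, but that assumes the drug leaves GABA signalling alone. At 50 µM it can eliminate postsynaptic GABA-A responses in minutes, with glutamatergic currents spared. That alone could silence these slices. Finding acidification would not help, since both things could happen together.

The evidence is thin and comes from mature cultures, so I need a test at our age and exposure. I'll puff 30 µM isoguvacine before, during and after treatment, with tetrodotoxin present. I'll record whole-cell at several voltages, using defined chloride and strong pH buffering, and fit I = g(V − E_GABA). Changed gradients should mainly move E_GABA, whereas receptor block lowers g. The number I need is 1 − g_drug/g_baseline, set against vehicle rundown.

If g drops, I'll image slices in enough gabazine to match that drop. I also want a transporter knockdown, checked by pH recovery, that suppresses events with GABA-A conductance intact. For now I'll write that S0859 reduced activity and that receptor and transporter inhibition remain undistinguished.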